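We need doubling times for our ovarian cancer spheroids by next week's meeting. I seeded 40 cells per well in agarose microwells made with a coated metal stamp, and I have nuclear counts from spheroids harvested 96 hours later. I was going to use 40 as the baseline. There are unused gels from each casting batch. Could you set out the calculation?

Establish the baseline first, because 40 is only a ceiling. Withdrawing even a coated stamp can scar non-adhesive agarose, stranding perhaps a tenth to half of the cells, mostly for days. Losing half would hide one entire doubling.

That range is uncertain, so seed your spare gels, count test dispenses and image several wells per batch from rim to floor after settling. Set N0 to cells delivered minus cells outside the aggregate. Doubling time is then t × ln(2)/ln(N/N0), where N is the harvest count and t is the time from baseline to harvest.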